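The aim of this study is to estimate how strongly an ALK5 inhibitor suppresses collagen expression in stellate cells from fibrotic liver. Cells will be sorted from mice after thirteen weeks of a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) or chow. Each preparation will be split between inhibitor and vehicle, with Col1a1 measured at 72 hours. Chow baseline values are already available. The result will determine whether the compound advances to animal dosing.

Cultures from CDAHFD livers can carry bacteria from the tissue itself, probably of gut origin, even when identically handled chow cultures remain clean. Contamination would therefore track diet, and simply excluding affected wells could eliminate the disease group.

All buffers following EGTA perfusion will accordingly contain penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL), with antibiotics continued in culture. Because effects on the cells are uncertain, chow baselines will be repeated under this regimen. A pilot comprising one animal per diet and a cell-free buffer well will be inspected daily, as will all later cultures. Diet-specific growth will prompt liver 16S qPCR, and exclusions will be reported by group.

Droplet loss will not define the disease population, since these livers also yield fragile, droplet-rich cells with green autofluorescence. These will be gated against chow, counted manually and analyzed separately from blue-only cells. They will be called presumptive stellate cells pending desmin, CD45 and F4/80 co-staining.

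The endpoint will be the log ratio of Col1a1 expression under inhibitor to that under vehicle, calculated per mouse and population.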